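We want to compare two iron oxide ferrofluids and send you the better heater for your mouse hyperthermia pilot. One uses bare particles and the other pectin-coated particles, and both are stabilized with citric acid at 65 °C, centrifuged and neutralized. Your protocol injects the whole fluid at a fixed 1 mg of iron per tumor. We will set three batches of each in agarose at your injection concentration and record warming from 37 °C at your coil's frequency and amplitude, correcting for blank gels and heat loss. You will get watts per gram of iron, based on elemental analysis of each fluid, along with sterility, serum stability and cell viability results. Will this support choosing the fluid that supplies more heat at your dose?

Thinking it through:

Warm citric acid can dissolve some iron oxide, so I wonder whether all the measured iron will be in particles. Soluble iron citrate could remain after centrifugation and neutralization, and pectin might change how much forms. Elemental analysis would count that iron although it produces essentially no magnetic heat. Would this distort the choice? The mice receive the whole fluid, dosed by total iron, so dissolved iron takes up the same share of the injected milligram as of the measured sample. If a fifth were dissolved, both the reported watts per gram and the delivered power would fall by a fifth. That would complicate a claim about intrinsic particle performance, but it is exactly the accounting this dose needs.

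Could one fluid look better only because its particles rotate freely? In liquid, physical rotation can contribute heat that is lost in tissue. Agarose restricts that movement and is a reasonable stand-in for a tumor, though an imperfect one. Using the injection concentration also captures concentration-dependent magnetic interactions, and the serum results will flag a fluid prone to aggregation.

Might the warming come from the apparatus instead? Heat from the coil or the gel would also appear in the blanks and be subtracted. Cooling to the surroundings could flatten a real difference, but that is corrected too. Because the starting temperature, frequency and amplitude match the treatment, I do not have to extrapolate to field conditions where the ranking might reverse.

Finally, could one lucky preparation decide the winner? Three batches of each will show whether the gap exceeds ordinary preparation variability. They may not resolve a small difference, but two fluids that close would supply similar heat, and little would be lost by choosing either.

Yes, I am confident that this comparison supports the choice. Watts per gram of total iron, multiplied by 0.001 gram, gives the expected power per injection under the tested conditions, so carry it out as described and send the better heater.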